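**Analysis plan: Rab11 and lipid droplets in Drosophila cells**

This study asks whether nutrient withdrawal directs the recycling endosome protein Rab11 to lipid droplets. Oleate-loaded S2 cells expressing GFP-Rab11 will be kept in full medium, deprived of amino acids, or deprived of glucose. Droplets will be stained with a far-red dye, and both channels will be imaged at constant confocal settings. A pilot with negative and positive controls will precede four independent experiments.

Establish where Rab11 lies relative to droplets in each medium before choosing the outcome measure. Endosomes gathering at a droplet's edge would fall largely outside the dye mask, so overlap and within-mask intensity could stay flat despite recruitment. Normalizing to a surrounding annulus could produce an apparent decrease, since the arriving Rab11 would raise the reference value.

**Geometry.** We will plot both channels along lines through droplets. Coincident peaks will justify an overlap analysis. Offset peaks in any medium will make the following proximity index the primary outcome for all three.

**Calculation.**

1. Each channel will be median filtered, top-hat filtered and thresholded.
2. A sliding square window will count droplet pixels (m), Rab11 pixels (p) and pixels belonging to either mask (u).
3. Windows will receive min(m/p, p/m) × (m + p)/(2u), or zero when a channel is missing.
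4. Nonzero values will be averaged, with each independent experiment contributing one mean per medium.

**Window size.** Small windows exclude neighbors, whereas large ones only compare total areas. We will try powers of two from 4 pixels to the cell width and lock the size that best separates the pilot controls. The main data will play no part in this choice, as that would inflate significance.

**Safeguards.** Starvation may shrink droplets, and the index responds to mask area. We will therefore report areas, repeat the analysis at several thresholds, and count excluded windows. To assess crowding, we will compare punctum-to-droplet distances with those obtained after randomly relocating puncta within the same region. This also provides a separate check on an index whose limited support comes from mitochondria and which may perform no better than direct distances.

**Interpretation.** An increase will be described as accumulation near droplets, with no claim of contact. A finding of no detectable relocalization will require unchanged proximity and independent confirmation of a starvation response.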